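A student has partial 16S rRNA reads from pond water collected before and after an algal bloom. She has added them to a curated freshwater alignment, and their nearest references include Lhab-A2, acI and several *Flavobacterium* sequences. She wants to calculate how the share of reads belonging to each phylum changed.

Lineages accumulate substitutions as they diverge, so an observed distance reflects real differences plus any alignment error. Between neighbouring genera, real differences are few and errors can decide the placement, which calls for realigning references and reads together. Between phyla, real differences dwarf a few misplaced bases.

She is counting phyla. Whether an Lhab-A2 read belongs with *Limnohabitans* or *Polaromonas*, it enters the same total. She can therefore keep the alignment and nearest labels, calculate share = reads in the phylum / total reads for each sample, and compare the dates.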